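Skimming the polymer chemistry, I'd have assumed that spare crosslinker is harmless. Yet excess diaminopropane makes acetoacetate networks soften at a lower temperature, probably because linkers attached at one end curl into rings and waste attachment sites. Even an essential component can have a best dose, with losses on either side.

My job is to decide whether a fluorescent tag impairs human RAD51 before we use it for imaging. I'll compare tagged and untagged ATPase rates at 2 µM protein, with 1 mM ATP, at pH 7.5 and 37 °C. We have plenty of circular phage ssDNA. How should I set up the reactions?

I have to dose one partner in an assembly, and being lavish can leave less of the working structure. DNA corresponds to the linker and turnover to the softening temperature, though only the curve's shape carries over. Too much would slow my untagged standard and might excuse a harmful tag.

For RAD51, the downturn is known: excess ssDNA can erase a nearly twofold lead over a variant. I'll centre the comparison on three nucleotides per protomer, or 6 µM, and also run both proteins at 0, 1, 2, 4, 6, 10 and 30 per protomer. A lower maximum at the same ratio would argue against a binding problem. If the tagged protein peaks later, I'll recheck concentrations and measure binding separately.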